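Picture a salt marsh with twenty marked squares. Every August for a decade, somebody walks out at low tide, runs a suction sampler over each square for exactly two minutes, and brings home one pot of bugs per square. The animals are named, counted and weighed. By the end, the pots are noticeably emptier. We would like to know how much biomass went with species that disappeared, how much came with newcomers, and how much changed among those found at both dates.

You might measure chance by mixing two years and dealing the animals back out at their original totals. But imagine that every species has halved. Your shuffled pots show that same halving, you subtract it, and you announce that nothing happened.

So stay inside one pot. On the computer, deal its individuals randomly into two roughly equal piles, A and B. Going from A to B, count the biomass of species only in A as lost, that of species only in B as gained, and the leftover difference as change in shared species. Then reverse the direction. How much time has passed? None, so no decline can have crept in. That is your zero-year point.

Now compare across years with those very piles, A against A and B against B. Keep using halves, because whole pots miss fewer species. Plot each component against years elapsed, from several starting years. If losses deepen from the zero point while gains stay flat, species are slipping out of the catch unreplaced, though they may survive in the marsh.

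Support for treating piles as replicates is still slim, and clumping can hide noise, so test them against real paired pots when you can.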